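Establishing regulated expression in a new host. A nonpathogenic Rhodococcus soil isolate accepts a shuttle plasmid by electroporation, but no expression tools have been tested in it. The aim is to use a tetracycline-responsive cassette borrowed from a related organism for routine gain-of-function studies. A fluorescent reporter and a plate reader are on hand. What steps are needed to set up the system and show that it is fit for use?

Put the reporter under the cassette in your shuttle plasmid and measure leak, induction range and stability. Tet systems work in several actinobacteria, so the prospects are good.

1. Build and sequence the reporter construct, alongside empty vector and a constitutive control made by removing tetR from that construct. Test three independent transformants.
2. Find the highest anhydrotetracycline (ATc) dose that leaves empty-vector growth unchanged, testing up to about 1 µg/mL. Protect it from light.
3. Induce in early exponential phase with zero and a dilution series from about 1 ng/mL to that limit. Follow fluorescence and OD for 24 to 48 hours, subtracting empty-vector background. ATc may not fully lift repression in your isolate, so compare the plateau with the tetR-free control. If cells clump, try 0.05% Tween 80.
4. Check by microscopy or flow cytometry that cells respond uniformly, since plate averages hide mixed populations.
5. Passage for about 20 generations with and without selection, then recheck plasmid retention and inducibility.
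6. Express one gene with a measurable product or phenotype, comparing it with uninduced and ATc-treated empty-vector controls.

I'd accept near-background leak, roughly 20-fold induction or better, normal growth and consistent results on three separate days. Incomplete induction can still hide phenotypes, so retest genes without tetR before calling them negative. Reproducibly getting around 100-fold fewer transformants than empty vector, only without TetR, suggests growth inhibition.

If it leaks, strengthen tetR expression or lower the copy number. If induction is weak but the constitutive control is bright, try weakening tetR's promoter or ribosome binding site, though that may not close the gap. If both are dim, change the reporter's promoter or ribosome binding site, or try a codon-optimised reporter. The usual fallback is the thiostrepton-inducible pTip system, developed for Rhodococcus.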